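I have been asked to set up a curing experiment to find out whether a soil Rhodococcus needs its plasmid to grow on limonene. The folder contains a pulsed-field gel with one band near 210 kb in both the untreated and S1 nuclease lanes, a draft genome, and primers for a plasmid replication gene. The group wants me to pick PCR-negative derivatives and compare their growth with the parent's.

Before I attribute anything to losing "the plasmid," I need to know how many there are. This gel shows at least one. A circle near 210 kb could sit in the untreated well, then land on the visible band once S1 opens it. A supposedly cured colony might keep that circle, or lose it unnoticed, and I could credit the wrong replicon.

I will investigate every unplaced contig, especially those with replication genes, and test candidate circles by outward PCR and junction sequencing. The decisive step is a Southern blot of both lanes, wells included, using a unique probe for each replicon, checked for cross-hybridization. If one probe marks the band in both lanes while another moves from well to band after S1, I have two plasmids to track.

Some circles band untreated, so topology needs a single cut well away from any putative ends. One full-length fragment indicates a circle, and two shorter ones indicate a linear plasmid.

Then I can screen each derivative for every confirmed replicon before comparing growth.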